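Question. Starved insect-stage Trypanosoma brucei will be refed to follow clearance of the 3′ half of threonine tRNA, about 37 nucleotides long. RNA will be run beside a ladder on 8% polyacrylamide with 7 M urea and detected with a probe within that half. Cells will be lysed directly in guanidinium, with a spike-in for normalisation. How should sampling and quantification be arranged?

Model answer. Breakdown during extraction could create fragments, but direct lysis in guanidinium inactivates the nucleases.

The plan identifies an RNA by position, which can mislead when two species are so close in length that shape may decide their order. On this very gel, CCA-less threonine tRNA runs above the intact form despite being three nucleotides shorter, possibly through altered folding, so those two need identifying by their 3′ ends.

That confusion requires nearly equal lengths. The target here has lost about half the molecule and runs far below both forms, so the ladder and probe locate it adequately. I would sample before refeeding and every 30 minutes for three hours, since the half can persist for up to two. I would then measure the band near 37 nucleotides, divide by the spike-in signal, and plot each value relative to the starved sample.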